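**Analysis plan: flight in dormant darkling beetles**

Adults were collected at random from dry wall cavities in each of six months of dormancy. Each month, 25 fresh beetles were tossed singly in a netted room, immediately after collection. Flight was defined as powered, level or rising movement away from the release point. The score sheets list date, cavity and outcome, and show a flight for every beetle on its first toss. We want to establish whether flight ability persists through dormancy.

Tossing misleads when dormant beetles that could fly fail to react, and their stillness is read as incapacity. For species that avoid wetness, that possibility calls for a wet tile surrounded by water, which encourages escape by air. Here every tossed beetle flew, so there are no failures to explain. We will analyse the toss scores as they stand.

1. We will check the entered data against the sheets, confirming that each beetle appears once and is assigned to the correct month and cavity.

2. We will retain the stated definition of flight. Level or rising powered movement distinguishes flying from simply falling after a throw.

3. We will tabulate the number flying and the number tested for each month, and divide the first by the second to obtain the proportion.

4. We will attach an exact two-sided 95% binomial confidence interval to each proportion. When all n beetles fly, the upper limit is 1 and the lower limit is 0.025^(1/n), which is about 0.86 for n = 25. The normal approximation would give an interval of zero width and will not be used.

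5. We will report how many cavities contributed to each sample. Testing singly prevents beetles from setting one another off, but neighbours from a cavity may still be alike, which would make the intervals somewhat optimistic.

6. We will plot the proportions and intervals against month. No trend model will be fitted, because the outcome does not vary.

7. We will conclude that flight ability was present at every sampled stage of dormancy. This conclusion covers brief flight in this population, and does not extend to endurance, distance or spontaneous departure from shelter.

An observed flight demonstrates ability whatever prompted it, so no additional stimulus or dissection is needed to answer the question.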